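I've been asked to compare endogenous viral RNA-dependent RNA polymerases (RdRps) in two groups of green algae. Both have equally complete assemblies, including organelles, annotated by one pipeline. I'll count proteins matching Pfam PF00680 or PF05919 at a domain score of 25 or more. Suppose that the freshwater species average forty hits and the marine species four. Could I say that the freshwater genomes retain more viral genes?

Unequal data quality comes to mind first, but completeness and annotation are matched.

What am I actually counting, though? These are proteins that resemble somebody else's alignment, and I'm taking its label on trust. If that alignment contains an additional family, my total will be the sum of two things, and the commoner one may drive the comparison.

For these profiles, the additional family has been reverse transcriptase (RT) relatives, including group II intron proteins. Algal organelles vary widely in intron content. Forty against four might therefore reflect intron-rich freshwater species, which I would be misreporting as rich in viral genes. I can't divide by a standard correction, because the excess could differ between groups.

So I couldn't claim viral origin yet, even for the best-scoring hits. I'll make a phylogeny from each source alignment and, wherever it contains both RdRp and RT groups, build a profile for each. A protein stays only if its RdRp bit score beats its RT score, by a margin that I'll set using known enzymes left out of the building. After that I'll require a PalmScan RdRp core and a structural match, and check for algal flanking DNA. I'll record the survivors at each stage for both habitats, and compare only the final counts.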